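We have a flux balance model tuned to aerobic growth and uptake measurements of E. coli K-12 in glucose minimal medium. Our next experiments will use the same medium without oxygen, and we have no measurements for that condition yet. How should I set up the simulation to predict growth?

Replace the ATP maintenance when you close oxygen uptake. Its fitted total absorbs errors in respiratory yield and reaches about 70 mmol/gDW/h in fast aerobic growth. Anaerobically it is about 20, almost regardless of growth rate, so the old values underpredict fast growth.

Start with the growth-associated term near zero and the non-growth-associated term near 20, then vary both. Distrust this setting at low uptake, since maintenance alone consumes roughly 8 mmol glucose/gDW/h. Findings vary among labs, so check against your own growth and secretion rates once you have them.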